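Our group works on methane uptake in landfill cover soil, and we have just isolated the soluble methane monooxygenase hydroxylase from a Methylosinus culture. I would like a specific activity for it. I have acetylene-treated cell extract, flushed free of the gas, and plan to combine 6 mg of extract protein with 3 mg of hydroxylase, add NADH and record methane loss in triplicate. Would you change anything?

Methane loss in these vials arises when your hydroxylase works with two proteins from the extract, the reductase and the regulatory protein MMOB. Their amounts stay fixed however much hydroxylase you supply. The rate should climb with dose at first, but it can then decline, probably because extra hydroxylase holds scarce partners in unproductive complexes. Triplicates at your ratio of 0.5 mg per mg could agree closely and still miss an active enzyme.

I would replace the single dose with 0.15, 0.3, 0.6 and 1.2 mg, each in 6 mg of extract protein. This brackets a starting ratio of 0.1 mg per mg, and two and a half times that can already be excessive. Those figures are borrowed from sparse evidence on isoprene monooxygenase, so your own curve must decide.

Run buffer, treated extract and mock-treated extract as controls, and spike another mock-treated vial with 1.2 mg to detect inhibition. From the proportional part of the curve, report apparent specific activity as (rate with hydroxylase − treated extract rate) / mg added. If nothing responds, reduce the dose or supply equimolar MMOB.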